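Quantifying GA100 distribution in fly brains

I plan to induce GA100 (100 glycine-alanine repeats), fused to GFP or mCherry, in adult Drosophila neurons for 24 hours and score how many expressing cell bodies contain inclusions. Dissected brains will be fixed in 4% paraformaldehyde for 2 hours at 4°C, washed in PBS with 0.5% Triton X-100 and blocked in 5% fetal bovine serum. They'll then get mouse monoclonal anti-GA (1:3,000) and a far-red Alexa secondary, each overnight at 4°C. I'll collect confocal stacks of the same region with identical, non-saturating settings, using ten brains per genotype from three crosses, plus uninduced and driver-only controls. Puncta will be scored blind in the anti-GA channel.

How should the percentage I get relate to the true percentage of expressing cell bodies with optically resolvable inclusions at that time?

Let's draw one cell body, a few micrometres across, with a thin ring of cytoplasm containing soluble GA100 and one compact inclusion. To score that inclusion, we need it to stand out from its surroundings. In the anti-GA channel, brightness follows the epitopes that antibody can reach, which need not follow the amount of protein.

Poly-GA packs into very dense, amyloid-like assemblies, and the repeat our antibody recognises is the very part doing the packing. We then crosslink it and ask two successive antibodies, each about 150 kDa, to get inside. Triton opens membranes but does not loosen that core. Overnight incubation helps antibody cross the brain, but does little for gaps smaller than an antibody.

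Would surface staining be enough, since we only need a yes or no? For a large inclusion in an otherwise empty cell, a bright rim would do. After only 24 hours, though, we expect small inclusions alongside plenty of soluble protein, with many accessible epitopes on each molecule. A thin stained shell can merge into that bright cytoplasm, so the cell looks diffuse. It still enters our denominator but drops out of our numerator. This could affect a large share of inclusion-bearing cells, and the uninduced and driver-only controls would look perfectly clean throughout.

We should therefore expect our percentage to underestimate the true one, probably substantially, and not necessarily equally for the two fusions. Fortunately, GFP and mCherry report from inside an inclusion without needing antibody access, and both generally survive this fixation. We should score puncta by their direct fluorescence and compare with anti-GA in the same cells. Bright tag puncta with hollow, weak or merely diffuse far-red staining would confirm the problem and measure the undercount. A few freshly dissected, unfixed brains would confirm that those puncta precede processing.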